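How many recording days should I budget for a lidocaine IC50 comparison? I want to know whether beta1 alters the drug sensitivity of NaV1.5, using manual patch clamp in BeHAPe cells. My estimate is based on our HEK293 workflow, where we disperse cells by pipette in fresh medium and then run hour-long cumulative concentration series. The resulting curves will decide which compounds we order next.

That estimate will not transfer. Fresh medium and pipette shear cause blebs in BeHAPe cells, so you may get no seals. Allow over a week to make conditioned medium, filtered from cultures kept seven days beyond confluence. Detach with Versene a day before recording, keep the cells in that medium throughout, and separate them through 10 µm mesh with minimal pipetting. Sealing, baseline and dosing must fit within about 30 minutes in bath, so spread concentrations across dishes. Seal rates are unreported, so budget from a pilot day.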